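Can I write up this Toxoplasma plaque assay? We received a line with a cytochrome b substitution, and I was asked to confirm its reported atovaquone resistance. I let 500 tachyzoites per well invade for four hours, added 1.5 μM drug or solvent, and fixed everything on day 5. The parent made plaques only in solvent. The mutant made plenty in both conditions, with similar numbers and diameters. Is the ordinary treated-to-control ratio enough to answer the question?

Yes, use your day-5 counts and report that the line behaves as resistant at 1.5 μM. Calculate 100 × treated plaques / solvent plaques for each line in each independent experiment, and give the concentration and fixation day alongside the values.

An early endpoint misleads when the line of interest survives the drug but grows too slowly to clear the monolayer. This can happen with impaired mitochondrial DNA repair. Its treated wells look empty despite holding healthy vacuoles, and they need continued incubation in drug, to roughly day 12, before scoring.

Your mutant's treated plaques already match its solvent plaques in number and diameter on day 5. It is therefore growing rapidly in atovaquone, which is what you were asked to confirm. Another week would only risk merging those plaques and losing the count.

Describe the parent as forming no plaques under drug by day 5. That shows the atovaquone was active, and your conclusion does not depend on whether every parental parasite died.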